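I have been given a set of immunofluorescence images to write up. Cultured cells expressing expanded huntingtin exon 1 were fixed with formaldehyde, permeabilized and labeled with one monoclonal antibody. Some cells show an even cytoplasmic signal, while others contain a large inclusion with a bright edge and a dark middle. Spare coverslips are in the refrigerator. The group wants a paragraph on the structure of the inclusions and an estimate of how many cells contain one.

It would be easy to write that the middle is too compact for antibodies to enter. But two monoclonals against the proline-rich domain can give a ring and a solid spot on the very same inclusion, without any retrieval. I need to use those spare coverslips before explaining or counting anything.

First I will find our antibody's exact epitope. Clones recognizing the C-terminus or the mixed segment between the proline runs tend to show rims and diffuse protein. Those recognizing the pure proline runs can show interiors, though they miss some inclusions. Those against the hydrophobic face of the N-terminal helix mostly show diffuse protein.

Next comes the step that matters most, which is to apply a rim antibody and a proline-repeat antibody together, choosing different host species. Untransfected cells will be my negative control. I will do no retrieval, as it could disturb the contrast I want to examine. I should borrow several repeat clones, because one that works at a given glutamine length may do badly at another.

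Then I will draw a line through each inclusion's center and overlay the two intensity traces. Anything detected in either color enters the count and gets a score of ringed, filled or unlabeled for each antibody.

My paragraph depends on the outcome. If one trace stays high where the other dips, general antibody exclusion is unlikely, and I will say that rim and core differ in epitope availability. If all clones dip, I will leave penetration, masking and epitope loss open. A fluorescent tag could confirm protein in the middle, but could not tell me whether antibodies reach it. If I cannot obtain another antibody, I will report rim detection of this epitope, note its known dependence on clone, and flag the count as possibly low.

The evidence behind all this is largely qualitative and the molecular cause is unknown, so I will make no claims about folds or toxicity.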